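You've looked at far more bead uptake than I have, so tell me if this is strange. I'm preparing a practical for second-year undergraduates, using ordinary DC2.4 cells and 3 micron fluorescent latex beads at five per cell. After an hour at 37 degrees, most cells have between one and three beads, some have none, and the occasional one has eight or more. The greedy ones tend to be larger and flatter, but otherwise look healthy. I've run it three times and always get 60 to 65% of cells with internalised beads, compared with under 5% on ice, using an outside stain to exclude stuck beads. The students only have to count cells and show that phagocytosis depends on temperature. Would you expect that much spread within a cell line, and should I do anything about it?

Yes, that spread is normal, and I wouldn't do anything about it. Beads land on cells at random, so even identical cells would end up with different numbers, including none. Larger, flatter cells cover more of the dish and meet more settling beads, and differences in cell cycle stage and phagocytic activity widen the range further. An occasional healthy cell with eight or more fits that picture.

Three runs at 60 to 65%, against under 5% on ice and with stuck beads excluded, make a very dependable practical. Keep the bead dose and timing as they are, and make the scoring easy:

1. Have students score each cell as positive if it contains at least one internalised bead. A greedy cell then counts only once and can't skew the result.

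2. Ask for 100 cells per condition, from several fields chosen in brightfield so that the beads don't draw their eye. At that sample size, most groups should get roughly 53 to 72% at 37 degrees from sampling alone, so tell the demonstrators that answers will differ.

3. Provide a picture showing an empty cell, an internal bead, a stuck bead and a heavily loaded cell. Remind them that beads taking up the outside stain don't count.

4. Pool the class counts at the end, so they can see individual estimates scatter around a clear temperature effect.

On the day, vortex the beads before dispensing and chill the control cells and medium before adding them, since a few warm minutes can allow some uptake. Keep a fixed, stained pair of samples in the dark in the fridge for anyone who washes their cells away.

If someone asks about the greedy cells, they make a good discussion question on why cells from one line don't all behave alike.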